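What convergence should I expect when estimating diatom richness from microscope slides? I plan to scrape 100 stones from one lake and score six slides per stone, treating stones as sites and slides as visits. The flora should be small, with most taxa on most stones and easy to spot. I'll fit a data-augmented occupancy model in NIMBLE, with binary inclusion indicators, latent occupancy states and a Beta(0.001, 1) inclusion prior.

Possibly much worse for richness than for anything else, and the clue is that your inventory should be practically complete. Good data narrow down an answer without necessarily helping an algorithm move around it. If a higher-level state can change only when a hundred lower-level states all happen to be zero, updating them singly may leave it waiting a very long time.

Your higher-level state is whether an unseen taxon belongs to the flora, and the lower ones are its presences on stones. Chains could disagree about richness, making a good inventory seem inadequate, or all rest at the observed count and seem conclusive.

In JAGS, with that prior, surveys that miss almost nothing produce the worst R-hat for richness, over 1.5 and sometimes infinite, through slow mixing of the indicators. Thin surveys usually escape this, at the price of wide and often inflated estimates. The mechanism above is only a likely one, and NIMBLE's samplers may behave differently, so test it on your own fit.

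From a pilot, average [1 − ψ(1 − (1 − p)^6)]^100 over the community's occupancy ψ and detection p to get the fraction missed. Run chains that begin with few, many and all unseen taxa included, and examine the hyperparameters and each richness trace separately. A negligible missed fraction, settled hyperparameters and richness traces that hardly budge would point to the same problem. In that case, don't count on extra iterations, and publish the sticking with the estimate.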